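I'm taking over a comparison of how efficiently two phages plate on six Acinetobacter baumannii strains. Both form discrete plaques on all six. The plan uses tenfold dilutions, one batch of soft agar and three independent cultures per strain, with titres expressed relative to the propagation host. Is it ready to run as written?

Differences between agar batches could shift the counts, but one batch covers everything. What makes me pause is that infection is being read through a later, visible outcome. Tests like that fail when the process can run without ever producing the outcome, and a blank is taken for inactivity. In A. baumannii, a phage can multiply in broth on a strain where it never plaques, so lawns can get a host labelled resistant.

For that mistake I would need a pair that gives no plaques, and all twelve of mine give them. Discrete plaques already demonstrate successive rounds of infection, so liquid passage has nothing left to resolve.

The plan can go ahead. I'll plate the dilutions, count well-separated plaques, divide each titre by the same stock's titre on its propagation host, and report efficiency of plating with its spread across the three cultures.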